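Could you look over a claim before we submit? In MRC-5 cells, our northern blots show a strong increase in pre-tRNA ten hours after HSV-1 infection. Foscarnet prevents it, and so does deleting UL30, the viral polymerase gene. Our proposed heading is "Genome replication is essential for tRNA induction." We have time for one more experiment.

Spend it on repeating the comparison with ICP4-deficient virus included. Foscarnet and UL30 deletion both deplete viral RNA, so either could erase a response that simply needs substantial expression. The ICP4 mutant keeps transcribing heavily while unable to replicate.

Confirm absent amplification by qPCR. Spike equal RNA inputs before ribosomal depletion, then compare viral-to-spike-in read ratios across all conditions, including foscarnet.

If the mutant raises pre-tRNA in two assays, drop "essential." If it does not, your heading is supported only if a nonreplicating condition makes as much viral RNA as an inducing infection.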